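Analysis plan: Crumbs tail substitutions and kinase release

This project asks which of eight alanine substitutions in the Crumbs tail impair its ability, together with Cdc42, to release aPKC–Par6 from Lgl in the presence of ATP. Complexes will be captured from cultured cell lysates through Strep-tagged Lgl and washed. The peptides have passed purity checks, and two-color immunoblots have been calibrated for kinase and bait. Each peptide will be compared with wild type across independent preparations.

Once isolated on beads, this complex responds to ATP as if most of its active sites were vacant, shedding the large majority of its kinase in a few minutes without help. Crumbs and Cdc42 are thought to act earlier, by hastening the exit of product ADP. Untreated beads could therefore make a defective peptide appear normal, and all comparisons will use beads reloaded with Mg-ADP.

Preparation. Beads will sit in 10 µM ADP, 10 mM MgCl2, 150 mM NaCl and 20 mM Tris pH 7.4 while reaching 16 °C. We provisionally specify 15 minutes, with ADP remaining throughout.

Qualification. Occupancy will not be measured and may differ between preparations. Each must therefore show that loading markedly reduces release by ATP alone relative to unloaded beads, and that wild-type regulators bring release back. A persistent early fall will prompt longer loading or an upward ADP titration before any variant is tested.

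Measurements. Following the baseline sample, reactions will receive Cdc42 Q61L at 1.4 µM, GTPγS at 100 µM and peptide at 100 µM. ATP at 100 µM will follow without delay, since regulators gradually dissociate the complex on their own, particularly when warm. At 2.5, 5, 10 and 15 minutes at 16 °C, beads will be collected, washed once in Tris-buffered saline with 0.1% Tween-20, and placed in loading buffer.

Primary outcome. The kinase-to-bait ratio, scaled to baseline, will be modeled as F(t) = P + (1 − P)exp(−kt), with P representing unreleased complex. We will report k(1 − P) against the loaded ATP-only reaction and wild type from the same preparation. Early slopes will replace fits for slow curves.

Controls. We will run both regulators without ATP, each separately with ATP, and AMP-PNP in place of ATP, which should not reproduce release.

Interpretation. The supporting kinetics are sparse and variant ranking has not been established, so rankings must reproduce between preparations. If no substitution differs from wild type, we will reduce the peptide concentration before concluding that none matters.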